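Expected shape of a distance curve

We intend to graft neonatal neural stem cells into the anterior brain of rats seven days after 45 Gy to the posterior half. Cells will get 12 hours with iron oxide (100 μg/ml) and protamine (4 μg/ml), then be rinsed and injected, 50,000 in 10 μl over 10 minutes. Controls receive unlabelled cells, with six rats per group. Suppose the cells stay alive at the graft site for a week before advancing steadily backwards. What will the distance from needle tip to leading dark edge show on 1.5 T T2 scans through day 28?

I'm measuring the edge of an iron signal, so I first wonder whether iron could travel without the cells. Rinsing removes most free material, and the remaining protamine complexes are large and sticky relative to the brain's narrow extracellular spaces. They might spread during injection, but are unlikely to advance millimetres over weeks. With the graft alive, little should be released for macrophages to carry away.

Could I lose the front instead? At roughly 10 pg per cell, the graft holds about 0.5 μg of iron, which is readily visible. Division dilutes it, and T2 imaging at 1.5 T will miss sparse pioneers, but a substantial advancing group should remain detectable.

I also shouldn't expect zero at the start. A 10 μl sphere has a radius of about 1.3 mm, and susceptibility blooming enlarges the dark area. That adds a fairly constant offset.

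I expect a curve that stays flat at roughly 1–2 mm for the first week, then rises approximately linearly through day 28, in steps limited by voxel size and somewhat behind the foremost cells. Unlabelled controls should show only a stationary needle track.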